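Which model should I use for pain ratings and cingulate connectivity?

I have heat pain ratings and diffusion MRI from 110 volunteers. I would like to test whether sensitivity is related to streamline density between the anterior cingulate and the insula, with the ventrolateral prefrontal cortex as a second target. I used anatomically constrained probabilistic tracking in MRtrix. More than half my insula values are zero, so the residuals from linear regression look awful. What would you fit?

Most people would reach for a zero-inflated model, or simply seed more streamlines. Neither addresses the likely source of these zeros. To reach your targets, fibers must cross the cingulum, forceps minor and anterior thalamic radiation. Those bundles can dominate the fiber orientation distributions (FODs) and steer streamlines away, so your model might relate pain to tracking failure.

View your existing tracks and FODs. If few streamlines cross laterally and the FODs in between point mostly forward and backward, try this before any statistics.

1. Make a template mask. In the coronal slice through the cingulate sulcus's anterior tip, run a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Use it as the base of a square, and expand the square equally forward and backward to form a cube. Retain white matter, leaving out the poorly aligned gray–white boundary.
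2. Register your volunteers so that voxels and orientations correspond, and evaluate the FODs along a few hundred common directions.
3. Take the standard deviation of amplitude across volunteers, separately for every voxel and direction.
4. Back in each native space, set new amplitude = original amplitude / standard deviation throughout the mask. This is the key change, because it promotes small orientations that vary little between people.
5. Consider flooring tiny deviations and rescaling each voxel to its original total, so your cutoff stays meaningful. These safeguards are untested, so vary the floor and compare split halves. Refit spherical harmonics for MRtrix.
6. Retrack with the same settings. Take densities from probabilistic tracking, but inspect paths deterministically, since probabilistic streamlines often stop in gray matter beside the extreme capsule.

You should find more medial–lateral probability and routes resembling macaque tracing. Gains should fall mainly in your targets, perhaps with some dorsolateral increase. A uniform rise suggests flattened FODs.

Now choose your model, and report it for both sets of densities. That comparison matters especially if you used multi-tissue deconvolution, for which this correction has not been tested.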